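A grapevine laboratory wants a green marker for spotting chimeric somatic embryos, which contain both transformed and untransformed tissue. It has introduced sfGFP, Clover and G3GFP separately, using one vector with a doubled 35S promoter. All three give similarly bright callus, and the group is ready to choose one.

**Do the callus images justify choosing any of the three?**

No. Variants can diverge after differentiation. In cotton embryos, G3GFP pales while sfGFP and Clover remain bright under this same promoter.

**What comparison is needed?**

Regenerate several independent lines per variant. Image callus and stage-matched embryos at fixed settings, subtract empty-vector background, and track each variant's brightness relative to sfGFP. Cotton's ranking may not hold in grapevine.

**How should fading be interpreted?**

If one variant fades across lines, suspect that protein, since the bright ones show that the promoter works. If all fade, investigate the promoter or tissue.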